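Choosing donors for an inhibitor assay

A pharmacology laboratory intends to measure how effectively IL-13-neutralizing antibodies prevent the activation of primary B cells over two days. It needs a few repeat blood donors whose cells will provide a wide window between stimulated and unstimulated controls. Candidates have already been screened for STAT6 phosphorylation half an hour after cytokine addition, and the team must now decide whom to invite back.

An inhibition curve requires a response large enough to inhibit, which strong phosphorylation does not guarantee. Some individuals express abundant truncated IL-13Rα1, which initiates STAT6 signaling but restrains its later effects. Candidates should therefore be selected on a downstream output. Incubate their isolated B cells for roughly 24 hours with 20 ng/mL IL-13, alongside cytokine-free cultures. Recall those with the largest treated-minus-untreated difference in the percentage of viable B cells bearing CD23, using pSTAT6 only to help interpret failures. Since the supporting donor evidence is modest, repeat the measurement before committing to the panel.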